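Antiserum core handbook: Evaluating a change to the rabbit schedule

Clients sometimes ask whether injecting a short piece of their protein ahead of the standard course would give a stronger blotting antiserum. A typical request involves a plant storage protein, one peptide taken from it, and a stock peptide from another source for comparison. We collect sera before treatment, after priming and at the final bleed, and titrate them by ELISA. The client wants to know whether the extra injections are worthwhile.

A gap between two groups' titers can come from either group. A supposedly neutral peptide can reduce the later antibody response to about a third, even when it resembles neither the antigen nor host proteins and looks nonimmunogenic after priming. Comparing just the two peptides can therefore reward a primer that does nothing.

1. Prime concurrent groups with client peptide in adjuvant, stock peptide in adjuvant, and adjuvant alone. The last matters most, because it reveals which peptide changed the response. Add a buffer group to measure the adjuvant's effect and, if feasible, a second unrelated peptide. Give every rabbit the same protein course.

2. Allow roughly 16s²/d² rabbits per group for 80% power, where s is the standard deviation of log10 titers and d is the log difference sought. Multiple comparisons require somewhat more.

3. Calculate mean log10 titers for client peptide (T), stock peptide (C) and adjuvant alone (A). Because T − C = (T − A) + (A − C), estimate all three contrasts by ANOVA with Tukey intervals. Each fold change is 10^difference.

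4. Recommend the primer only when T exceeds both A and C. If T sits near A with C below, report suppression by the stock peptide. Treat wide intervals as unresolved. If no peptide-free group was run, state only that the groups differ, and repeat with one.

5. At the final bleed, measure responses to the stock peptide itself, since these may emerge late. Compare that group's antigen-specific cytokines with the adjuvant-only group's for further signs of activity.

6. Titrate against individual peptides as well as whole protein, because priming can raise reactivity to the primer and overlapping peptides without changing total titer. Leave mechanisms until you know which group moved.

Evidence for suppression is limited to mice, and its frequency is unknown. Never apply threefold as a correction. Worry less once your stock peptide has matched adjuvant alone through this entire schedule.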